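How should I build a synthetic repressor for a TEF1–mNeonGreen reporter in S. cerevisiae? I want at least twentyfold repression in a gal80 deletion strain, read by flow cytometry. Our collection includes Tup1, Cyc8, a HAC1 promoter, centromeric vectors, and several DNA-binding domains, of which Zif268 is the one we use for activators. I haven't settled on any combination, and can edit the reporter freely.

Best answer: Start with how rare each candidate's binding site is. A repression domain goes wherever its partner binds, and the shorter the site, the more often it appears beside genes that you never meant to touch. Cells may shrug off activation there and still be unable to bear silencing.

Your familiar option reads nine bases, so expect something like 90 chance matches. Choosing it from habit could cost you a round of cloning and a week of watching plates.

Zif268 joined directly to Tup1 or the Sin3 C-terminus cripples growth even from the HAC1 promoter on a centromeric vector. Stray repression is the probable reason, although the evidence is thin. Use TetR, whose operator is 19 bases long and whose corepressor fusions allow normal colonies. Follow it with an SV40 nuclear localisation linker and Tup1, under your HAC1 promoter, and insert four tet operators into TEF1. This design can exceed hundredfold repression. Check growth in the gal80 strain itself, since background can affect tolerance of fusions, and confirm that 50 µM tetracycline restores fluorescence.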